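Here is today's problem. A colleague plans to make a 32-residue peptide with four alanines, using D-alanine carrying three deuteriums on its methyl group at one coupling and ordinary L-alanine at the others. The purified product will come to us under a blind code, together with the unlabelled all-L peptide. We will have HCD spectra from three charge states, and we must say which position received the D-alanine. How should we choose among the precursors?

Some of you will want to order a known epimer and screen the charges. That is the right instinct when handedness is the only difference between two peptides. Their fragments then weigh the same, and you depend on intensity changes that a given precursor may never show. Remember liraglutide, where 4+ marks central D-residues with stronger doubly charged y ions, but 3+ does not, despite its complete fragment series.

Now look at what our colleague is putting in. The D-alanine carries three deuteriums, which add about 3.019 Da. Every fragment containing that residue is heavier than its counterpart from the reference. You will see a shift of about 3.019 in m/z for singly charged fragments and about 1.509 for doubly charged ones. We know the labelled residue is D from the reagent, so finding the label answers the question.

Walk along the b series until the shift appears, then check the position from the other end with the y series. Choose your precursor by coverage, favouring the one that cleaves on both sides of each alanine.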